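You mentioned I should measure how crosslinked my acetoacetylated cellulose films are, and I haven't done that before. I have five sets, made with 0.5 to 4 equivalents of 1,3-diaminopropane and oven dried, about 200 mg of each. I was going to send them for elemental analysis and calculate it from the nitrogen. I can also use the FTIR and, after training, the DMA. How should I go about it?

I'd use swelling and gel fraction first, then DMA. Nitrogen tells you how much diamine is present, but counts it whether it bridges two chains, loops back or dangles by one end. In excess, 1,3-diaminopropane can probably also close onto its own enamine, forming a cyclic aminal that links nothing and survives drying. Crosslinking may therefore peak near one amine group per acetoacetate, and your four-equivalent film could have plenty of nitrogen and few crosslinks.

Cut three pieces of about 15 mg per set, vacuum dry and weigh them. Soak for 48 hours in a solvent that dissolves your uncrosslinked material, probably DMSO or DMF, changing it once. Include an uncrosslinked control to check that it does dissolve. Blot and weigh quickly, then wash out the solvent with water and ethanol, dry to constant mass and reweigh. Final over initial dry mass is the gel fraction, and swollen over final dry mass is the swelling ratio. High gel fraction with low swelling means more crosslinking.

Run ATR-FTIR before soaking, looking for enamine bands near 1650 and 1600 cm⁻¹ and loss of ketone near 1715 cm⁻¹. This confirms reaction, though not bridging. If ester near 1739 cm⁻¹ returns at high feed without the ketone, alongside a band near 1238 cm⁻¹, suspect aminal, though any acetate groups on your cellulose would mask both.

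Cut your DMA strips first and set them aside. Run them dry, in tension, at 1 Hz and 3 °C/min. If there is a rubbery plateau, crosslink density is roughly E′/3RT, with T in kelvin. Cellulose films may degrade before reaching one, in which case rely on the swelling ranking. If you still want nitrogen, send extracted, dried pieces.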